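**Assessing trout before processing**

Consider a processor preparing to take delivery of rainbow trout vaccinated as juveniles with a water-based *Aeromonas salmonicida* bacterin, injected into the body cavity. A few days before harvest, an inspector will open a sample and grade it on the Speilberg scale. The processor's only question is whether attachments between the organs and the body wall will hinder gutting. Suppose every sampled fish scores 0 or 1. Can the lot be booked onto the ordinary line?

Whether a score is sufficient depends on the question put to it. The Speilberg scale, which runs from 0 to 6, mainly grades adhesions, and it detects prominent ones well.

It falls short when used as a verdict on a vaccine's overall tolerability. In juvenile trout at 15 °C, about three weeks after injection, this bacterin commonly produces single pigment spots, and with CpG adjuvant it leaves most fish distended with fluid. Scores are low all the same. An investigator judging tolerability must therefore record pigment and fluid separately, both early and late.

The processor, however, is asking only about adhesions at harvest. That is the very feature being scored, at the time when it matters, so the routine inspection is the right one.

1. Take fish from across the units to be harvested, without selecting them by appearance.

2. Open each body cavity carefully, so that the cut does not destroy attachments before they are seen.

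3. Lift the body wall and ease the organs aside. Note where attachments occur, how far they extend and how readily they separate.

4. Assign a grade using the standard Speilberg descriptions.

5. Tabulate the number of fish at each grade, since an average could conceal a few that would be difficult to gut.

6. Read low grades as absent or slight adhesions, and pass that finding to the production planner.

In this example, scores of 0 and 1 give no reason to expect the viscera to resist removal. Pigment grades or records of early fluid would not alter that answer. The processor should accept the scores and schedule normal gutting.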